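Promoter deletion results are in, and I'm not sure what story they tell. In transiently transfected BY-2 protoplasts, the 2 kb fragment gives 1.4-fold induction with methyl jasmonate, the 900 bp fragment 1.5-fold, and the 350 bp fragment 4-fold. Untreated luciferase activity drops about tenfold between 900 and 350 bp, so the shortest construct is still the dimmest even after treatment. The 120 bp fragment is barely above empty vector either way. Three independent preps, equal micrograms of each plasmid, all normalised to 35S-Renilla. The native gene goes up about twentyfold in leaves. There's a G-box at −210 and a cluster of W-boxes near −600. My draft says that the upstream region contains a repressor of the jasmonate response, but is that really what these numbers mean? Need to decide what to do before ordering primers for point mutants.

Probably not. These numbers fit an upstream activator of basal expression better than a repressor. If untreated 900 bp activity is 100, treatment takes it to 150, while the 350 bp construct goes from 10 to 40. Jasmonate adds a similar amount to both, and the fold change rises because the baseline falls.

My best bet is that the G-box supplies the jasmonate response, while the W-boxes respond to the stress of protoplasting and raise the baseline. Wounded cells may also be making their own jasmonate, which would help explain the weak induction compared with leaves. Alternatively, BY-2 cells may lack a leaf factor, or your fragments a distant element.

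First, measure the native transcript, if it is a tobacco gene, or a known jasmonate target in intact cells and in protoplasts with and without treatment. High untreated levels in protoplasts point to stress. Also check that jasmonate doesn't shift raw Renilla, and use equimolar plasmids with carrier DNA next time. If you rest the cells overnight, luciferase made before treatment may mask induction even when the transcript responds well. That may not hold for your promoter in BY-2, so compare it with treating six to eight hours after transfection.

I'd order G-box mutants in both the 350 and 900 bp constructs, plus a W-box cluster mutant in the 900. The latter should lower basal activity without raising treated activity, whereas losing a repressor should raise it. If induction stays weak, move to agroinfiltrated leaves. For now, write that the region from −900 to −350 increases basal activity.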